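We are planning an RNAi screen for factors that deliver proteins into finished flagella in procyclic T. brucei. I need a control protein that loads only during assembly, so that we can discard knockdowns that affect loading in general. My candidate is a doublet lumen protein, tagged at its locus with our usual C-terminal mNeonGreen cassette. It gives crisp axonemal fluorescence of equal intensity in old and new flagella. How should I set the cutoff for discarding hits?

Your control's timing rests entirely on a C-terminal fusion. Such tagging can make a late protein appear evenly distributed while still reaching the axoneme, possibly through 3′ UTR replacement or altered interactions. If yours normally arrives late, it could share the delivery factors you seek, and you might discard real hits.

First, build an N-terminal mNeonGreen line with the native 3′ UTR. Accept the candidate if its background-corrected new-to-old intensity ratio per micrometre also stays near one. If the old flagellum is brighter, check wild-type cells by antibody or change candidates. Then set the cutoff from the confirmed control's variation in uninduced cultures.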